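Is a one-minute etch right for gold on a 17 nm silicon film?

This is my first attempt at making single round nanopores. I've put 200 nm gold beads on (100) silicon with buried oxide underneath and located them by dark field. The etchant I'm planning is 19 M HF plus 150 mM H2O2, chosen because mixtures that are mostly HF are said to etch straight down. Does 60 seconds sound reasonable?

The time is fine, but bring the peroxide down to about 20 mM. The straight-down rule is for bulk silicon. With oxide just below, 150 mM can push your beads sideways, opening slits under 10 nm wide and up to micrometers long. Use fresh water:49% HF:30% H2O2 at 160:320:1 by volume, in 10–20 µL drops, with full precautions against potentially lethal HF contact. The threshold is only roughly known, so inspect several-micrometer SEM fields on a trial chip. Should slits persist, halve only the peroxide.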